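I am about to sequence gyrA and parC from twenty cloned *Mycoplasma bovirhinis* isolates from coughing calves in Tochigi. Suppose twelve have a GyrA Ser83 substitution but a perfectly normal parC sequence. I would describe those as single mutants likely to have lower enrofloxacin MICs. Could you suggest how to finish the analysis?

Altered GyrA with normal parC in a Japanese isolate is exactly the pattern that leaves the call open. Most isolates there carry a divergent homolog, parC′, which holds the sole Ser80 change in about half of double mutants. Their enrofloxacin MICs are high even though parC looks normal.

Run a separate parC′-specific PCR on all twenty alongside your other two reactions, and sequence the products. Among those twelve, report any with a ParC′ Ser80 change (*E. coli* numbering) as double mutants with predicted low enrofloxacin susceptibility.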